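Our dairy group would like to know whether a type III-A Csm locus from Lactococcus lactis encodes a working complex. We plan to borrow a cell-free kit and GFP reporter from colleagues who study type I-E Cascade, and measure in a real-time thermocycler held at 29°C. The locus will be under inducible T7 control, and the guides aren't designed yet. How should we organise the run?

Since your reaction must both manufacture the complex and test it, you have to decide whether those jobs overlap or follow one another. Doing them in sequence sounds safer, but it moves the measurement into a mixture that has already been running for hours. Success with one protein doesn't tell you how another will fare there.

Your colleagues may recommend expressing the effector first, because that deepens Cascade repression. In Ligilactobacillus salivarius Csm systems, however, it can make repression disappear. This is unexplained, and the evidence is too narrow for me to say that Lactococcus will follow suit. Still, yours is the same subtype, so I'd suspect that a head start could make a sound locus look defunct.

Make simultaneous addition your default. Bring the mix together with 1 nM plasmid encoding Csm, Cas6 and the array, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG, and record from that moment for 16 hours. Design several guides against the early part of the message, because even active Csm may leave a late target unrepressed. Once one works, you can settle the timing question by running it with and without a three-hour lead, each against a nontargeting guide treated identically. Keep adding everything together unless that comparison favours the lead.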